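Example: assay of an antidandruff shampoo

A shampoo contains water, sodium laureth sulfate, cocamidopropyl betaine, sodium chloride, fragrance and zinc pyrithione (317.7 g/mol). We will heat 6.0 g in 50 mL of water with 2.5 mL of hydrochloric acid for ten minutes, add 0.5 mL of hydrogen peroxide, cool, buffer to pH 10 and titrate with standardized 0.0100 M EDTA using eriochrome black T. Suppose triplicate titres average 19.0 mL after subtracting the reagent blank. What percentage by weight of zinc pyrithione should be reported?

Your titration counts zinc, with one EDTA per zinc pyrithione, so the main question is whether anything else in the flask takes up EDTA or withholds zinc. The titre represents 0.190 mmol, and a 5% error would require about 0.01 mmol of competing metal or strong chelator.

Sodium chloride does neither. Laureth sulfate and the betaine associate with zinc far too weakly to compete with EDTA, and fragrance is present in small amounts and is not a strong chelator. Your formulation lists no other zinc compound, magnesium salt or EDTA. Calcium and magnesium would titrate at pH 10, but the blank covers your water and reagents. The shampoo itself would need roughly 60 mg/kg of calcium to cause that 5% error, which is unlikely for a product made with purified water.

The hot acid dissolves the zinc pyrithione. It may also hydrolyse some surfactant and cause haze, but this removes no zinc. Peroxide oxidizes the liberated pyrithione so that it does not recapture the metal when you raise the pH. Leftover peroxide can slowly fade eriochrome black T in alkali, so add the indicator just before titrating. That would show up as a poor colour change and is unlikely to cause a hidden bias. The usual ammonia buffer keeps zinc dissolved while leaving it available to EDTA, provided you have neutralized the acid and reached the stated pH.

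The calculation therefore stands. Multiplying 0.0190 L by 0.0100 mol/L gives 1.90 × 10⁻⁴ mol, which at 317.7 g/mol is 0.0604 g. Dividing by 6.0 g gives 1.01%, so report 1.0% zinc pyrithione by weight, determined from its zinc content.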